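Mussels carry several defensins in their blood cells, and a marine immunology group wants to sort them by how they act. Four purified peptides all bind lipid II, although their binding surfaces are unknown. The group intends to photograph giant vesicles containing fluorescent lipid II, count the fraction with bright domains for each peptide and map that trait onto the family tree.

Each count depends on two things: whether a peptide clusters natural lipid II, and whether it tolerates the dye. A zero cannot tell you which is missing. With the customary dye on the stem lysine, peptides that grip the pentapeptide may score zero despite clustering the natural target. The tree could then chart dye tolerance.

It follows that the headgroup should stay untouched until membrane measurements show the stem is unused. An apparently idle lysine side chain is insufficient, as the backbone beside it may be bound. Click NBD-alkyne onto lipid II bearing an azide at the tip of its isoprenyl chain. Incorporate about 0.4 mol% into DOPC vesicles and count domains against untreated controls.

Relocating the dye reduces the ambiguity without removing it, because a peptide might engage the tail, and experience across ligands is scant. Retest negatives with a second label position and compare binding with the native lipid. Then assign each trait only after atomic force microscopy on bilayers containing either 1 mol% dye-free lipid II or none.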